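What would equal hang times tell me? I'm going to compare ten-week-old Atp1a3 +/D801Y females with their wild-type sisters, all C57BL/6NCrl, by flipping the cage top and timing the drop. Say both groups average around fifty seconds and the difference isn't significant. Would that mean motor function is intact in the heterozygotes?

No. This line can match wild types on a cage top yet fall much sooner from a thin rod. The mutants climb less and sometimes hook their hind paws and wrap their tails, which probably helps keep them up. Score those behaviors on video. Then test the same mice, rested and in balanced order, on a 3 mm metal rod, 36 inches long, between posts 24 inches above padding. Allow three 60-second trials, counting arrival at a post as success. If mutants fall earlier, that needn't be weakness, so report it as a motor deficit.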